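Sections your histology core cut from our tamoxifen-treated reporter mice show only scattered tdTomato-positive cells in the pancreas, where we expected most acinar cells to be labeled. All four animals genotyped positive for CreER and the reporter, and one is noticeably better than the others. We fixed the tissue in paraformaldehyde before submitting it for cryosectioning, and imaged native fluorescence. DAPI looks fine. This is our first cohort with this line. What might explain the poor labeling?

The likeliest explanation is incomplete recombination from too little tamoxifen exposure, especially as one animal is better than the rest. Native tdTomato normally survives paraformaldehyde and cryosectioning well, so bright cells beside completely dark neighbors point to induction rather than processing.

Check the dosing records for that animal, including weight and any leakage. Undissolved tamoxifen is a common culprit. A usual adult regimen is 75 to 100 mg/kg intraperitoneally on five consecutive days, from a 20 mg/mL stock fully dissolved in corn oil at 37 °C and protected from light. Some acinar drivers need higher doses by gavage, so follow the published regimen for your line, within your animal protocol. Wait at least a week after the last dose before collecting.

The next possibility is the driver itself. Some elastase CreER transgenes are mosaic, and ductal or endocrine drivers label few adult acinar cells. Confirm the exact line with allele-specific genotyping, since a generic Cre PCR won't distinguish them.

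Tissue handling is less likely, but suspect it if the signal is dim, smeared or varies from edge to center. Pancreas digests itself quickly, and tdTomato can leach from underfixed tissue while DAPI still looks acceptable. Fix immediately in cold 4% paraformaldehyde for four hours to overnight, sink in 30% sucrose, and avoid alcohols and acetone.

The quickest check is an anti-RFP stain on spare sections from your best and worst animals, using a far-red secondary, with amylase in green to identify acinar cells. Include a reporter-negative section if you have one. If the antibody finds only the same scattered cells, recombination was low. If it finds many more, the problem is fluorescence preservation or imaging, and staining may rescue this cohort.

Before another full cohort, pilot fresh tamoxifen at two doses in two or three mice each, plus an oil-only control. If labeling stays patchy at the higher dose, consider another driver, such as the Ptf1a CreER knock-in.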